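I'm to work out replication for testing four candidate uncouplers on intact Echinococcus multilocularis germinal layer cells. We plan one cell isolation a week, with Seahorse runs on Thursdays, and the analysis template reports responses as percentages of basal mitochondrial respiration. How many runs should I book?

Replication depends on that denominator, which is a difference between untreated and inhibited rates. If an inhibitor does nothing, such a difference is mostly noise, and repetition won't rescue a ratio built on it. Our template uses rotenone plus antimycin A, so I could spend weeks averaging meaningless percentages.

These cells reportedly can resist both while still responding to uncouplers, so I can't call the residue non-mitochondrial. That rests on one laboratory, with no known cause.

I'll book a pilot against vehicle first, proving the stocks on mammalian cells. If the parasite trace stays flat, the inhibitors and subtraction go. I'll then book at least three independent runs, injecting candidate, FCCP or DMSO after 1.5 µM oligomycin and dividing each rise by that well's pre-injection rate. I'll also reserve cells for TMRE imaging, to confirm that hits lower membrane potential.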